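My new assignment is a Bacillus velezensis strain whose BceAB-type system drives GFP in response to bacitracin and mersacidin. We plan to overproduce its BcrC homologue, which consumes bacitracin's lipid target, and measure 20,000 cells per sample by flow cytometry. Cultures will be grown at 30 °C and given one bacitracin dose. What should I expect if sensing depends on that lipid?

Less fluorescence is my first guess, but would I predict anything different if the idea were wrong? Driving one step of a shared pathway can depress responses that have nothing to do with its substrate. Dimmer cells could therefore appear to confirm a false model.

In B. subtilis, surplus BcrC can halve reporter output nonspecifically without slowing growth. That is unexplained, and reports from other labs are mixed, so I can only suspect it here and must check.

The informative expectation is a change in the half-maximal dose (EC50). I'll run complete subinhibitory titrations of bacitracin and of mersacidin, which binds lipid II, and normalise each curve. I'll also include a phosphatase deletion, as extra target may show the effect more clearly. If the lipid drives sensing, accumulating it should lower the bacitracin EC50 and leave mersacidin's unchanged.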